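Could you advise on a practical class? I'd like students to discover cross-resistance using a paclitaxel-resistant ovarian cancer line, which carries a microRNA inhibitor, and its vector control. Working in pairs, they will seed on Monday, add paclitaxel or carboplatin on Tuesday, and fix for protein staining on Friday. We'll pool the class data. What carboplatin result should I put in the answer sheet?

Your timetable gives two different processes the same time to finish. When one is slower, its outcome can be recorded as missing when it is merely pending. Enzyme refolding offers an example: a helper protein can hold up the assembly of sound subunits, so an immediate activity reading suggests that they never folded.

Friday's stain could be just such a reading. Carboplatin damages DNA slowly, and the control cells it has doomed are probably still on the plate after three days. They would be counted along with true survivors, and your students could decide that there is no cross-resistance when there is plenty.

Leave the answer blank until you have piloted it. You may get overlapping carboplatin curves at 72 hours even with resistance that tops tenfold at 120, though that magnitude comes from one model and yours may differ. Agreement across the class would not vindicate the schedule, and a good paclitaxel shift vindicates it only for paclitaxel. Compare both exposures in three independent pilots, starting with 2,500 to 5,000 cells per well in 96-well plates and including lower doses. If the gap opens late, have students dose duplicate plates on Friday and fix them on Monday and Wednesday.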